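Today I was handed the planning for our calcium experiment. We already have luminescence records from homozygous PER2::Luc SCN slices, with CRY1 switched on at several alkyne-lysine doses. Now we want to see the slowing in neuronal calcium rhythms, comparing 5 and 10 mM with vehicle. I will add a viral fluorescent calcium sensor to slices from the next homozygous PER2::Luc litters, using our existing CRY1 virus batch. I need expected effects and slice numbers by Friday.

These traces arise because a feedback loop, in which CRY and PER proteins repress their own transcription, drives daily rhythms in both luminescence and calcium. A readout that follows the loop with a fixed delay peaks at a different time but has the same steady period.

A reporter can matter when it changes a component of that loop. PER2::Luc puts a fusion on a binding partner of CRY1, and estimates from that line can understate the lengthening in pCry1-Luc mice, whose PER2 is native. So does PER2 differ between my old and new slices? It does not. The sensor is going into homozygous PER2::Luc tissue, the same genotype that gave us our numbers. I can plan directly from those.

First, I will calculate each existing slice's change in period from baseline. The mean at each dose, minus the vehicle mean, is my expected effect, with no upward adjustment.

Second, I will take the SD of those changes and calculate 19 × (SD/effect)² + 1 slices per group, which gives about 80% power for two comparisons against vehicle. The smaller effect sets the size. If the SD is three quarters of that effect, for example, I need 12 per group.

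Third, I will add spares according to our own losses, especially at 10 mM, where damping can make a period hard to fit. I will set the exclusion rule beforehand and report how many slices it removes.

Fourth, I will look at the scatter in the first calcium recordings, since noisier traces would raise the SD and the number needed.

Finally, I will record several cycles each of baseline, treatment and washout, to confirm that the slowing persists and then reverses.

Friday's plan will predict the same lengthening in calcium that we already see in luminescence.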